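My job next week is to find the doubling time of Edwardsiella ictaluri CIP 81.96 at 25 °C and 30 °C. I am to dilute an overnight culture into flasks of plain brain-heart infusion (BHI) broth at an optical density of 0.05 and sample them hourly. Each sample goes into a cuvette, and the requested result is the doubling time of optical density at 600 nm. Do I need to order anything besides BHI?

This strain and this medium together make me think of colony counting. CIP 81.96 makes patches on plain BHI agar, and it takes bovine liver catalase in the agar, at 100 U/mL, to get countable colonies. If my hourly samples were headed for plates, I would order the enzyme today.

They are headed for a spectrophotometer, though. The cells stay in liquid from inoculation to measurement, and the strain grows well in plain BHI broth. Whatever produces the patches on agar, none of my numbers depends on a cell forming its own colony.

So this is an ordinary growth curve. I will blank against sterile broth, match the fill volume and shaking between temperatures, and dilute any sample that exceeds the instrument's linear range. For each flask, I will plot the natural logarithm of the dilution-corrected optical density against time and fit the straight portion. The doubling time is ln 2 divided by that slope.

There is nothing extra to order. I will make up plain broth and run the curves.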